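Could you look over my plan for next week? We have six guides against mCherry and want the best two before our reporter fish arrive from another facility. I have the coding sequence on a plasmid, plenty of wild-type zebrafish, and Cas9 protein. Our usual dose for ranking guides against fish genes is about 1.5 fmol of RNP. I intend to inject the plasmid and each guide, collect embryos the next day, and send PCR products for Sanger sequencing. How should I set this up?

Most people would keep their usual dose and drop whole embryos into lysis buffer. That could make all six guides look poor. Plasmid left in the cytoplasm probably goes unedited, yet it amplifies along with the nuclear copies and can bury their indels. It is inside the cells, where rinsing cannot reach it. Your key change is to purify nuclei first, and you should also double your RNP.

Put 10 pg of plasmid into the cytoplasm at the one-cell stage. Follow with roughly 3 fmol of RNP into the yolk, from another needle so that nothing is cut beforehand.

At 24 hours, dechorionate 20 embryos per guide. Until lysis, keep everything on ice and spin at 4°C. Give them three 1 mL washes in 20 mM HEPES (pH 7.6), 125 mM NaCl, 5 mM MgCl₂ and 100 mM glycine, then grind them with a micropestle in 20 µL of that buffer. Spin at 10,000 × g for 8 minutes and store the supernatant.

Take up the pellet in 200 µL of buffer, pipette 200 µL of 1 M sucrose in PBS beneath it, and spin at 5,000 × g for 8 minutes. Put the resulting pellet through a second cushion the same way.

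Make the nuclei up to 400 µL in 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Digest at 55°C for 2–3 hours with occasional mixing, then heat to 95°C for 10 minutes. Add 3 µL to a 30 µL PCR with backbone primers spanning about 600 bp. Choose TIDE over ICE, which can overlook low frequencies.

This approach has had little validation, so include a plasmid carrying a fish target you already edit well. Its editing should fall somewhat below that of the chromosomal site in the same nuclei. If only the chromosome is edited, suspect carryover or insufficient RNP. Sequence from the supernatant too, to check enrichment. Treat your scores as relative, and reduce every dose equally if they all saturate.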